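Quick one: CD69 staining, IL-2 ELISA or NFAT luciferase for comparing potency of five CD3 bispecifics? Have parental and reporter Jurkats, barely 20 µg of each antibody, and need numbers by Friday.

Use NFAT luciferase. It gives full dose curves in a day, with little handling and very little antibody.

In white 96-well plates, combine 20,000 antigen-positive targets with 100,000 reporter Jurkats in 100 µL, seeding adherent targets the night before. Run ten fivefold dilutions in duplicate, starting at 30 nM final. For an IgG-sized molecule that takes under 2 µg including pipetting excess, leaving plenty for repeats. Dilute in medium containing serum to limit losses to plastic. Incubate for five to six hours, add substrate and read.

Include no-antibody wells, an anti-CD3 positive control, and each bispecific at the top dose with antigen-negative cells or no targets, to catch target-independent activation. Put the same reference bispecific on every plate. Fit four-parameter curves and report both maximum signal and EC50 in molar units, especially if the formats differ in size. If the signal drops at the highest doses, that's probably the hook effect, so leave those points out of the fit and note it.

Run it as early as you can, then repeat with an adjusted range before Friday. If you lack substrate or the reporter misbehaves, overnight CD69 on the parental cells works with the same layout. I'd skip IL-2, since Jurkats often make little without costimulation. Present the results as activation potency, because ranking killing will need primary T cells.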